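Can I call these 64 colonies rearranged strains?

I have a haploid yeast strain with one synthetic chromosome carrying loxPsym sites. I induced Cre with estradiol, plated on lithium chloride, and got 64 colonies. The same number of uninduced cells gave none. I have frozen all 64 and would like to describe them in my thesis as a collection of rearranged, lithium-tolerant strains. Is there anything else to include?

Most people would point to the empty control plate and start writing. However, that plate shows only that growth depended on induction. It cannot measure background inside the induced culture, where recombination kills or slows many cells and favors those that escape it. More than half of your colonies could be unrearranged. Evidence for that proportion is thin, so call them candidates and measure it.

Test a random subset by PCR with primers flanking loxPsym sites, which lets you detect inversions. Sequence several PCR-negative isolates, inspecting split reads and coverage. Your rearranged fraction is p + (1 − p)q, where p is the PCR-positive fraction and q is the fraction of sequenced negatives with a rearrangement. Give the counts and uncertainty.

Next time, also select for a heritable record of Cre activity. Put convergent URA3 and LEU2 genes, both lacking start codons, between oppositely oriented wild-type loxP sites behind one promoter and start codon. Inversion turns Ura+ cells Leu+, so use lithium plates without leucine. Expect fewer colonies, strongly enriched for rearrangements, and still genotype a sample.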